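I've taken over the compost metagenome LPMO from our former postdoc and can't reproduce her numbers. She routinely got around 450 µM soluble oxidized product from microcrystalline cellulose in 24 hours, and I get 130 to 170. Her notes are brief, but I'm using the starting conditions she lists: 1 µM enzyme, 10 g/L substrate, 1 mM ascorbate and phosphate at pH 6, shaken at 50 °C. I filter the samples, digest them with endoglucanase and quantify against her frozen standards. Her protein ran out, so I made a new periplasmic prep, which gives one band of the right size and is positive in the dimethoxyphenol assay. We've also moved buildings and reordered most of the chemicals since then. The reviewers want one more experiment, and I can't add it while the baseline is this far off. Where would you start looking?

I'd start with copper, both in your enzyme and loose in the reaction. With ascorbate and no added peroxide, the rate is usually limited by hydrogen peroxide formation, which even micromolar free copper can increase severalfold. If her prep carried excess copper, or the old water or phosphate supplied some, your lower yield may simply reflect a cleaner reaction.

Next comes incomplete copper loading, which is common in periplasmic preps and still gives a positive dimethoxyphenol test. Incubate some enzyme with a threefold molar excess of copper sulfate for 30 minutes in Bis-Tris or MES, desalt, and remeasure the protein. If you can reach her, ask whether she added copper and how she removed it.

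Then compare your current prep, the reloaded prep, and the reloaded prep with 0.3, 1 and 3 µM added copper. Run duplicates with fresh ascorbate and no-enzyme controls, sampling at 1, 3, 6 and 24 hours. If reloading alone restores the yield, it was occupancy. A slow, steady reaction that speeds up with extra copper points to peroxide supply. A fast start and early plateau suggests too much copper instead, which consumes ascorbate and damages the enzyme, so desalt and use Chelex-treated buffer.

If copper makes little difference, check the measurement by redigesting a sample with more endoglucanase and looking for leftover longer oxidized oligomers. Compare her standards with fresh ones too, since evaporation would make your results read low. After that, try the old cellulose lot if any survives, and get an intact mass, because a miscleaved signal peptide spoils the copper site without visibly shifting the band.

For the reviewers, run the new experiment with its own controls on one loaded, desalted batch. You need a reproducible baseline, even if it isn't 450 µM. If free copper explains the gap, report that and recheck any of her comparisons between different preps.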